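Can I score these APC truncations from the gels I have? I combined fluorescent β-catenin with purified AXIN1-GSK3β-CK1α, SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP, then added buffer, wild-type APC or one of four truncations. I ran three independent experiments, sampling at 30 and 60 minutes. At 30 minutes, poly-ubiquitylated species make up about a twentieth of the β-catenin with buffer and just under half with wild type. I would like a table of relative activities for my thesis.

Best answer: Yes, score them as they are.

This assay runs into trouble when the AXIN1-kinase complex modifies so much β-catenin alone that APC has little left to add. Variants then look alike, and the remedy is to inhibit GSK3 partially in every tube, starting near 5 µM CHIR-99021 for 30 minutes at 5 mM ATP. Your buffer reaction, however, converts only a twentieth of the substrate, and wild type gives roughly nine times that with plenty remaining. Your window is already wide, so you have no reason to add inhibitor.

In the β-catenin channel, calculate f as poly-ubiquitylated signal divided by total lane signal. Place the boundary just above the mono- and di-ubiquitylated bands, because APC shortens chains while modifying more molecules. For each experiment, calculate [f(truncation) − f(buffer)]/[f(wild type) − f(buffer)], then tabulate the mean and spread.

Check the order against your 60-minute samples, and group truncations that you cannot distinguish into one tier. Label the table as activity in the purified system, since cells may reveal further defects.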